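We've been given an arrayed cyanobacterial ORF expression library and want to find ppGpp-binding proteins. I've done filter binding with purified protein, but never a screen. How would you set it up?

I'd use DRaCALA, which measures binding in crude lysates without washing. Pilot one plate first.

- Induce 1 mL cultures in deep-well plates overnight at 18 °C. Resuspend in 100 µL of Tris buffer with 100 mM NaCl and 5 mM MgCl2, then freeze-thaw with lysozyme and DNase.
- Mix lysate with roughly 1 nM 32P-ppGpp. After 10 minutes, pin about 2 µL onto dry nitrocellulose, dry and phosphorimage. Bound label stays central.
- Screen every plate with and without 100 µM cold GTP. GTP can uncover selective binders, probably by reducing background, but hides targets that bind both nucleotides.
- Include empty-vector and known-binder lysates, such as E. coli Gpt, on every plate. In the pilot, check that GTP lowers background while sparing a selective binder, and titrate it if not.
- Retest wells three robust standard deviations above their plate median in either condition, adding cold ppGpp competition. Then sequence, purify and measure Kd.

Negatives mean little, especially for poorly expressed thylakoid proteins.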